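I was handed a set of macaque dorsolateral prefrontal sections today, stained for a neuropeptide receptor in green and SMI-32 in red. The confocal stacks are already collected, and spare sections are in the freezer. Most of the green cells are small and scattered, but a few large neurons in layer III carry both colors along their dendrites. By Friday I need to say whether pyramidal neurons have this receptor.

I am tempted to write "a few putative pyramidal cells," but even that is unearned. SMI-32 also stains some large multipolar neurons, probably interneurons. If this receptor is confined to interneurons, those could be all my double-labeled cells. Size hardly helps, since SMI-32 staining rises with size, and antibody controls would pass because the labeling is real.

So I need shape and a second marker. First I will see whether the obvious pyramids are receptor-negative. Then I will follow each double-labeled dendrite back to its soma, looking for a pyramidal body with one dominant dendrite heading toward the pia. Several similar radiating dendrites mean multipolar, and loose fragments stay unclassified.

Next I will stain the spare sections for the receptor and neurogranin, keeping the receptor protocol unchanged so that faint staining cannot hide overlap. Pyramidal shape with overlap earns "pyramidal." Multipolar shape without overlap means "probably interneurons," and disagreement stays unresolved.

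The evidence for such cells is thin, so my own sections must decide. For now, my entry reads "large SMI-32-positive neurons of undetermined type."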